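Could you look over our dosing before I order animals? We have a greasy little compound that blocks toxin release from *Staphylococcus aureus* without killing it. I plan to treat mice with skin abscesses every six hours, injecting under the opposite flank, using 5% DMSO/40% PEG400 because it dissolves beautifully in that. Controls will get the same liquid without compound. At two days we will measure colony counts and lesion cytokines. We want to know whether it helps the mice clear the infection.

Replace that solvent, starting with 10–20% w/v aqueous hydroxypropyl-β-cyclodextrin. DMSO/PEG400 can lower bacterial counts and inflammation even from a distant injection site. Your controls could then have little disease left to treat, and subtracting them cannot restore the hidden benefit. The evidence comes from *Pseudomonas* and is limited, so check your own system. Run staphylococcal growth curves with the new vehicle, then pilot it against equal-volume saline in infected mice on your six-hour schedule. Accept it only if shifts are small beside the expected drug effect, and retain both controls.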